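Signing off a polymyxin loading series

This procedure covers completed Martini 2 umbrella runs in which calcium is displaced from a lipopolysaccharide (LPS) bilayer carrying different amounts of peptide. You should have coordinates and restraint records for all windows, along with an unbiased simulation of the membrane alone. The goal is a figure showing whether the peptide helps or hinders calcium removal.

1. Screen all windows for freezing, however well converged they seem. Calcium removal can solidify the headgroup layer in this model, and higher loadings need less removal to do so. Helping can then look like hindering.

2. Produce separate in-plane density maps for calcium, LPS core and headgroup water, averaged over equal times, because shorter averages look sharper. Pinpoints replacing a smear, especially for water, signal freezing.

3. Plot mean lipid A phosphate RMSF, √⟨|x − ⟨x⟩|²⟩, against calcium density using those frames. The unbiased membrane sets normal mobility, so a decline accompanied by pinpoints identifies the onset.

4. Inspect early and late blocks, since a window can solidify partway through.

5. Label frozen stretches on the figure and draw conclusions only where no loading has one, so that you compare like states. If nothing remains, or stiffness tracks freezing, state that displacement and freezing are confounded.

6. Apply these checks to atomistic runs with and without peptide to test the trend. Support comes from just one composition, and freezing is not a proven artifact.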